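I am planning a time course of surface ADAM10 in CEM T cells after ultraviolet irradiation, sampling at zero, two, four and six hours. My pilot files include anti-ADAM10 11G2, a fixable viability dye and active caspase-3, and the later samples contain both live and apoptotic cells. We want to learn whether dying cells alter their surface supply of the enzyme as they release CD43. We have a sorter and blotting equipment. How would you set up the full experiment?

Your only ADAM10 antibody is 11G2, and your apoptotic cells will expose phosphatidylserine. That lipid probably draws the disintegrin domain, where 11G2 binds, down toward the membrane. Staining may all but disappear even as shedding rises, so your curve could suggest a loss that never happened. The first step below matters most.

1. Establish abundance without that epitope. Sort intact cells into annexin V-positive and annexin V-negative fractions, and check caspase status in a portion of each. Biotinylate equal numbers on ice with a membrane-impermeant reagent, quench, lyse and collect on streptavidin. Detect mature ADAM10 by denaturing immunoblot, with no-biotin and cytosolic-protein controls.
2. Obtain an antibody to another extracellular epitope, or use an extracellular tag. Accept it only if it tracks the biotinylation result and is negative on knockout cells.
3. At each time, stain cold, unfixed cells with viability dye and the new reagent, with 11G2 in parallel. Add annexin V in calcium-containing buffer, leaving it out of one tube to detect interference. Then fix, permeabilize and stain active caspase-3.
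4. Among dye-excluding cells, calculate R = (apoptotic signal − apoptotic background) / (live signal − live background) for each reagent. An 11G2 value well below the independent one favors masking. Similar declines favor real surface loss.
5. Check cleavage by keeping 10 µM marimastat or GM6001 present from 40 minutes before irradiation onward. Rescued staining would suggest that ADAM10 itself is shed.
6. Measure CD43 release with and without GI254023X, treating this strictly as an activity readout.
7. Image tagged or prelabeled ADAM10 to look for internalization, which staining after irradiation cannot exclude.

The masking explanation is inferred, and constant surface abundance has not been demonstrated, so either outcome is possible. Label your pilot "11G2 epitope accessibility," with abundance undetermined. Avoid reading lost signal as activation, too, because 11G2 can also bind the open enzyme.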